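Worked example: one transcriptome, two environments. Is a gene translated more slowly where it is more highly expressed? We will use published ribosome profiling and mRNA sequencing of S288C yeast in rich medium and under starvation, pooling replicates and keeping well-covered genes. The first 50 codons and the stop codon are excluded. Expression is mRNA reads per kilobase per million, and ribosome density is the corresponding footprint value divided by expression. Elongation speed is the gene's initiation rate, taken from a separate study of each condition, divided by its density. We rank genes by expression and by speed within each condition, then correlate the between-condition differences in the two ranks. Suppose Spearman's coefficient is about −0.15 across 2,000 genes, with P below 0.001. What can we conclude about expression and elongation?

Your mRNA measurement appears on both sides of the correlation, so it is worth checking which way its noise pushes. Density is footprints divided by mRNA, which makes speed equal to initiation rate times mRNA divided by footprints. An accidentally high mRNA count therefore raises both expression and estimated speed. That produces a positive correlation, and taking ranks and differences preserves the direction. Shared noise would tend to weaken your −0.15 and cannot account for it, while independent footprint noise would mostly pull it towards zero.

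The borrowed initiation rates also matter, because density rises with faster loading as well as slower elongation. If those rates systematically missed increased initiation on genes induced by starvation, you would read the extra ribosomes as slowing. A modest bias could matter for a correlation this small. However, you use separate rates for each condition, which is the appropriate correction, and random errors added to them would mainly dilute the association. Check that the starvation treatments match, but nothing you describe shows a directional error.

You can conclude that genes rising in expression rank between the two environments tend, weakly, to fall in estimated elongation speed rank. This supports the idea that a gene is translated relatively more slowly where it is more highly expressed, and comparing each gene with itself holds its coding sequence constant. The finding concerns relative ranks and rests on the initiation estimates, so it does not give an absolute change in codons per second or show that higher expression causes the slowing.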